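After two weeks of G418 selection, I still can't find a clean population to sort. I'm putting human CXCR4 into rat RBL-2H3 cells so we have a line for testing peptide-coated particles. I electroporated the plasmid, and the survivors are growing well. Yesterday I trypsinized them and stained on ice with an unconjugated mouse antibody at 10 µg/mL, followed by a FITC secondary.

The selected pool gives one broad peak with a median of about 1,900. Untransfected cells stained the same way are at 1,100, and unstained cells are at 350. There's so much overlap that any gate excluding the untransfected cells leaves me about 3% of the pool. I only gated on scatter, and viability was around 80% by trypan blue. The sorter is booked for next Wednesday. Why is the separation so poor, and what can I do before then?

My best bet is that the staining is hiding your positives. RBL-2H3 cells have Fc receptors that can bind mouse IgG, raising background, while trypsin can cleave CXCR4 epitopes, reducing signal. I'd restain this week with these changes:

- Lift the cells with EDTA or enzyme-free buffer.
- Block with 5 to 10% rat serum or anti-rat CD32 for 15 minutes.
- Titrate a directly conjugated PE or APC anti-human CXCR4, such as 12G5. This avoids green autofluorescence and a secondary that could detect your blocker.
- Add a viability dye and singlet gate, since 20% dead cells can contribute substantial background.

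Compare trypsin and EDTA on both lines, with Jurkat as a positive control. On untransfected cells, a bright secondary-only tube implicates the old secondary, while signal appearing only after adding an isotype control suggests Fc binding.

If Jurkat stains well and background falls but the pool stays dim, there are probably few expressers, since G418 resistance doesn't guarantee expression. CXCR4 also internalizes readily, so try resting the lifted cells for an hour at 37 °C before staining.

Keep Wednesday's booking. Sort the brightest 1 to 3% of live singlets, expand in G418, and sort again or clone. If nothing stains above background, repeat the electroporation with linearized plasmid or use lentivirus.

Avoid trypsin before your particle assays too. Your peptide might also bind rat CXCR4, if these cells express it, so test both lines with and without excess free peptide and use each line's blocked signal as its background. A reproducible drop in untransfected cells suggests binding to the rat receptor.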